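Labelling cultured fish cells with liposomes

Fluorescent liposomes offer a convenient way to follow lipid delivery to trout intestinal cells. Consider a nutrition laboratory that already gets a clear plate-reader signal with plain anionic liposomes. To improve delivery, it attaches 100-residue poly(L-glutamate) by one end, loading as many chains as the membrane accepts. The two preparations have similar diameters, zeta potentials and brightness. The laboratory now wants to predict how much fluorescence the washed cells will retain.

Similar charge does not guarantee similar binding. Plain liposomes already bind cells, and densely end-grafted poly(L-glutamate) can shield them, lowering association about tenfold. Adsorbed over poly(L-arginine), the same polymer raises it about tenfold. These estimates rest on one ovarian cancer line and may not hold in fish. Nor does every graft shield: lipid-anchored hyaluronan can increase uptake in CD44-rich liver cancer cells. Therefore, test each polymer and attachment format beside plain liposomes on the trout cells at equal, nonsaturating doses. Subtract autofluorescence, correct for brightness, and divide coated by plain. A ratio below one means the coating hinders association.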